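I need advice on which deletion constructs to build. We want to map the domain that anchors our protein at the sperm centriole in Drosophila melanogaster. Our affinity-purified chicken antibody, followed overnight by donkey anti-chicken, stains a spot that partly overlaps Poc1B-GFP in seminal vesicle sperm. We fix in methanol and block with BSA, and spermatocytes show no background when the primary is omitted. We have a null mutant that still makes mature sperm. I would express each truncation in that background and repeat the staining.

Hold off on cloning, because your present stain could make every truncation look correctly anchored. Donkey anti-chicken is a mammalian IgG, and most donkey and goat IgG conjugates bind at or beside the mature sperm centriole on their own. That signal partly overlaps true centriole markers and can be absent from younger cells, so neither of your checks excludes it. Another ordinary secondary would probably behave the same way.

1. Remove whole mammalian IgG from the protocol. This is the change that matters most. Use an anti-IgY alpaca VHH if you can obtain one, or attach dye directly to your chicken IgY.
2. For direct labeling, start with carrier-free antibody at 2 mg/mL in 0.1 M bicarbonate, pH 8.3. Add a tenfold molar excess of NHS-ester dye, react for one hour, and desalt. Expect a dimmer image without secondary amplification.
3. Fix and block seminal vesicle squashes as before, then incubate with the fluorescent reagent overnight at 4 °C. If using the VHH, apply your primary first.
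4. Wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS. Counterstain DNA and mount.
5. In parallel, treat mature sperm with nonimmune IgY matched for concentration and dye load, or with the VHH alone. Keep incubation and imaging identical, and settle on a dilution at which nothing appears at the nuclear base.
6. Compare wild-type and null sperm, locating the centriole with Poc1B-GFP. A genuine spot must vanish in the null.

Those last two steps are essential. The clean behavior of IgY and VHH is known from only a few conjugates, and direct labeling is an extrapolation from it. The binding mechanism is unknown, so do not count on serum blocking, Fab fragments or shorter incubations instead.

Once the spot passes, delete one predicted domain at a time, making sure each construct retains a region your antibody recognizes.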